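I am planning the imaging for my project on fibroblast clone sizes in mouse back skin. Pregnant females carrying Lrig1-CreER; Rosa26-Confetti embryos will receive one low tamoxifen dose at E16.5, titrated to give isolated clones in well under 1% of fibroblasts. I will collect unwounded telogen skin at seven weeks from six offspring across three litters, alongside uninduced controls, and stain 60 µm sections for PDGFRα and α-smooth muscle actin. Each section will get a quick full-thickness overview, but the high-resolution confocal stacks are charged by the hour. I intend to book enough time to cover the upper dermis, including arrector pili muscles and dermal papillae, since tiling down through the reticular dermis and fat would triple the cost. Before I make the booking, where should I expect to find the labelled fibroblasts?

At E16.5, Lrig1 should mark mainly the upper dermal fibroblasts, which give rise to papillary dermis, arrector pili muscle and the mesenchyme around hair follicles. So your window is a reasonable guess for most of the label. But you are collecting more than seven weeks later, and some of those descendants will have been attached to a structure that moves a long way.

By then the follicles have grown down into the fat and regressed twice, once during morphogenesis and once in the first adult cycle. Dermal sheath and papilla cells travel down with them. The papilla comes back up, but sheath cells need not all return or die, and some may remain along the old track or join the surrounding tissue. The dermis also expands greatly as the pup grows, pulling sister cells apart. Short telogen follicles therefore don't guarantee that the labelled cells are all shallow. But would enough lie deep to justify tripling the cost? That would be a real concern in anagen, when papillae and sheaths extend into the fat, or after wounding, when fibroblasts migrate. It could also matter with strong induction, which may recombine cells that express Lrig1 only weakly. You are collecting unwounded telogen skin with well under 1% of fibroblasts labelled. Such a low dose should favour the strongest expressers, which belong to the upper lineage. Growth should spread sister cells mostly within their own layer, and any sheath cells left behind are likely to be a small share of an already sparse population.

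I would therefore expect the label mainly in upper lineage structures, including the arrector pili muscles and dermal papillae, with little in the reticular dermis or fat. Your overviews may miss a dim cell, but they should reveal a substantial deep population. Go ahead and book the upper dermis as planned, where your hours will capture the most clones.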